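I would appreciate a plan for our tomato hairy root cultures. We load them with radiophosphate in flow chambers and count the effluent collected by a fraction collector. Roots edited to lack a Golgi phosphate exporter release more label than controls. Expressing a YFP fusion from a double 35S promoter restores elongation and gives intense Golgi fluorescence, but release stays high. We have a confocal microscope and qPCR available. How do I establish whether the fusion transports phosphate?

Your fractions collect label from every route out of the root. In the knockout, phosphate apparently remains in the Golgi lumen and leaves by secretion. Under a very strong promoter, some transporter can reach the plasma membrane, where it probably releases phosphate directly. The totals can look alike even when growth is rescued, so the first step matters most.

1. Put the fusion under its native promoter in the knockout. Choose at least two independent lines with transcript levels near wild type, and run them with wild-type, knockout and double 35S roots.

2. Load for about two hours, wash cold, and perfuse with unlabeled phosphate. Count the roots at the end. Divide summed effluent counts by effluent plus root counts to get fractional efflux.

3. Repeat with labeled sulfate. Unchanged release argues against generally leaky roots.

4. Stain the cell outlines and image both kinds of fusion line at identical settings. Search for a weak surface rim, which intense puncta easily distract from.

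5. Compare 100 micromolar brefeldin A with solvent alone. Excess release that depends on secretion should fall. Release through protein already at the surface should be less sensitive, but that prediction is untested and the drug disturbs other trafficking too.

6. As a separate experiment, express the double 35S construct in wild-type roots against empty vector. There is no defect to complement there, so a rise indicates gain of function.

If native expression restores normal efflux, the fusion works. High, phosphate-specific release with a surface rim then suggests that your present line makes active but partly misplaced protein. That explanation rests on indirect evidence, does not hold for every transporter, and has no known expression threshold, so a merely dimmer 35S line is no substitute for step 1.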